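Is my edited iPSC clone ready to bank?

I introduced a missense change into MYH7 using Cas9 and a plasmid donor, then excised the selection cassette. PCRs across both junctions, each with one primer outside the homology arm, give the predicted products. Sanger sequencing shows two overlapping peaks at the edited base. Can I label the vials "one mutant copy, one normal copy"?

Best answer: A PCR product describes only the DNA between its primers. Targeting can create a larger tandem duplication that keeps a normal copy beside the mutant one, leaving both junctions correct and the peak mixed.

Before labelling, run digital PCR for that exon, detecting both versions equally, against a reference on another chromosome. Copy number is 2 × (target/reference in your clone) ÷ (target/reference in parental cells). Two supports replacement, while three means an extra copy. Sanger peak heights are too rough to decide. Meanwhile, write "mutation present, junctions as expected".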